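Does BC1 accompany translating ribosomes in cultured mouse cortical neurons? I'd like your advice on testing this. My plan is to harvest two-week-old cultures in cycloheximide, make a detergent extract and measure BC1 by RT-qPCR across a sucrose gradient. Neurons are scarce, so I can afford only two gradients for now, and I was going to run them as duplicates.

The standard unfixed gradient has a blind spot: a small RNA can run at the top despite associating with ribosomes, and a duplicate would repeat the error. This happens with BC200, the primate functional counterpart of BC1, in cultured human cells. It has not been established for BC1 or neurons, so use your second gradient to check.

Keep one sample native. With too little material to titrate, fix the other at 2% methanol-free formaldehyde, since an ordinary mild dose could retain too little. Rock for 10 minutes at room temperature in serum-free medium, quench with 100 mM glycine and wash. Sonicate on ice in detergent buffer, note the lysis yield and expect less distinct peaks. Digest the fractions with proteinase K for an hour at 42°C and another at 55°C before extraction.

Assay an unrelated cytoplasmic small RNA of matching abundance too. If native BC1 reaches polysomes, continue unfixed. If both RNAs shift alike, suspect bystanders and use less fixative next time. If neither shifts, withhold any association claim. If only BC1 shifts, report comigration and devote your next cultures to an unfixed, controlled BC1 pulldown probed for ribosomal proteins.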